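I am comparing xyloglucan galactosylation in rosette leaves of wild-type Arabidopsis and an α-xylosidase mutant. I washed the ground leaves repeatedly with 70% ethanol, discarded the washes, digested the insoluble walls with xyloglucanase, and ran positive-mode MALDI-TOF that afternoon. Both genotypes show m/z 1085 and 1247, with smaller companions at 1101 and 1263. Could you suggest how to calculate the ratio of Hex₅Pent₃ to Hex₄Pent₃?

You can treat the companions as potassium adducts and add them to their sodium partners. That shortcut becomes risky with free oligosaccharides from germinating α-xylosidase-deficient seeds, where oxidation can produce nearly the same 16 Da shift. Your ethanol washes removed the free sugars, and you measured fragments freshly released from leaf wall polymer. The genotype alone is no reason to add an LC-MS/MS investigation.

Subtract the baseline and integrate all four peaks with identical settings. Assign 1085 and 1101 to Hex₄Pent₃, and 1247 and 1263 to Hex₅Pent₃. For each spectrum, calculate the ratio as (area at 1247 + area at 1263) divided by (area at 1085 + area at 1101). Including both adducts reduces the effect of varying salt content between spots.

Average the replicate spots for each plant, then compare genotypes using plants as your independent replicates. Keep digestion conditions and instrument settings the same throughout. Report the result as a signal ratio for enzyme-accessible xyloglucan, and state that sodium and potassium adducts were combined.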